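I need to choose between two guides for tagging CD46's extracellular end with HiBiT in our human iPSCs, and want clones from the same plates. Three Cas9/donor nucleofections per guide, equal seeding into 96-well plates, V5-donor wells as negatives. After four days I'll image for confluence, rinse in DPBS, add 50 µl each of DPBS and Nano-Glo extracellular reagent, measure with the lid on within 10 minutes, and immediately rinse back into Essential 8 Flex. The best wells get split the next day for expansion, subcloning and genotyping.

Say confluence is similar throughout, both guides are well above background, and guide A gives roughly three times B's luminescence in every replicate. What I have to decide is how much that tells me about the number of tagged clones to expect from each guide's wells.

Extracellular HiBiT signal reflects the number of tagged cells multiplied by the accessible tag per cell. Similar confluence roughly controls cell number, and unintegrated promoterless donor should contribute essentially nothing.

Brightness per cell could differ between guides. If both produce the same tagged protein downstream of the signal peptide cleavage site, the main variable is whether one or both alleles are tagged. Even the extreme case gives only about twofold, and a realistic difference is much smaller. Different insertion junctions would warrant comparing brightness in a few clones.

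The screen could also cost viable cells, since iPSCs loosen in calcium-free saline and tolerate dissociation poorly. However, these are established colonies exposed to a nonlytic reagent for about ten minutes, with a day to recover. Losses should be modest and similar for both guides, whereas erasing the advantage would require selectively losing two thirds of A's tagged cells.

Guide A is therefore the right choice, and its wells should yield roughly three times as many tagged clones per clone screened, somewhat fewer if biallelic tagging is common. The measured wells should regrow. Luminescence does not give the absolute tagged fraction, so the first genotyped subclones should determine how many more to pick.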